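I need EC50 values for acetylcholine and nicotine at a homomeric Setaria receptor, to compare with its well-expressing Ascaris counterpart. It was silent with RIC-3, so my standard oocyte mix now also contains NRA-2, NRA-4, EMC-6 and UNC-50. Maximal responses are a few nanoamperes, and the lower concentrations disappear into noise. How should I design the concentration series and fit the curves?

You need more current before any fit will be useful, and your mix may be suppressing it. Accessory proteins that help separately can undo the benefit when injected together.

Go back to receptor plus RIC-3, and compare that with three groups receiving just one extra protein each: NRA-2, NRA-4 or EMC-6. Use 12.5 ng per cRNA in 50 nL, and measure 12 to 15 oocytes per group on day three with 100 µM acetylcholine. Include Ascaris as the positive control. Support for this approach is narrow, so confirm the best group in fresh oocytes. Restore another helper only if it improves on that group at equal total RNA.

If responses remain too small, give your receptor the large intracellular loop from Ascaris and screen again. This may raise the current severalfold.

Then apply half-log concentration steps up to a plateau, normalize within each cell, and fit the Hill equation. If you used the chimera, also compare the reciprocal swap with the Ascaris parent. The loop alone can move EC50 values and slopes about twofold, so report your estimates as approximate and avoid attributing a difference that small to species.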